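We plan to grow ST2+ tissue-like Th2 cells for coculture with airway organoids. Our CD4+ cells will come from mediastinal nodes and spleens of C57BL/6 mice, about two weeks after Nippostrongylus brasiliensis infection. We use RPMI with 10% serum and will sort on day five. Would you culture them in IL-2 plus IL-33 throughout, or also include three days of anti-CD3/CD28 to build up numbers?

The expansion step would deliver an activating signal to cells that have already received one in the animal. At that later stage, what multiplies a lineage may differ from what matures it, so more cells overall need not mean more of the ones you want.

With a different worm, Heligmosomoides polygyrus, primed Th2 cells become ST2+ and tissue-resident-like in IL-2 and IL-33 alone. Including anti-CD3/CD28 lowers their number as well as their frequency. Your cells have a similar history, so I suspect the antibodies would leave you fewer to sort. However, the evidence comes from that one infection and the mechanism is unknown, so this needs checking in your model.

Make the cytokine-only culture your provisional choice. Seed total CD4+ cells at 0.5 million/mL with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, without IL-4 or anti-IFN-γ. In the first run, divide each donor's cells among that condition, the same with anti-CD3/CD28, and IL-2 alone. On day five, count GATA3+ST2+FOXP3− cells per cell seeded. If the behaviour carries over, IL-2 plus IL-33 without antibodies should give the most. Let that absolute count decide which culture supplies your organoids.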